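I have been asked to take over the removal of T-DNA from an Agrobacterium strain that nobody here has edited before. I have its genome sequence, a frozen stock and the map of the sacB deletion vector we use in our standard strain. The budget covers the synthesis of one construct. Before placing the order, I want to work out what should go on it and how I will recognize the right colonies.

Ordinarily I would copy our suicide vector, but it must integrate before it disappears, and some strains yield no crossovers at all. Neither extra picking nor harsher sucrose selection would rescue my only construct.

I will order a borderless pVS1 replicon so the donor stays around. Resistance will then prove only that the DNA is present, so I need to track two parts separately. The backbone gets sacB, eforRed and its own resistance gene. The space between my 1 kb arms, chosen beyond the outermost borders, gets sfGFP and spectinomycin resistance inside direct FRT repeats. I must check the parent's drug sensitivity before ordering.

After selecting transformants, I will give eight of them a night in separate drug-free cultures, since going straight to sucrose can cure poorly. M9 with spectinomycin and 10% sucrose comes next. I want colonies that stay green and never redden on restreaking. PCR from outside the arms, Flp excision, loss of the Flp plasmid and sequencing will follow.

I can accept an FRT scar. I cannot promise a colony count, because recombination frequencies are not established.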